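Remove a part to stop one process, and you stop whatever else needed that part. In one bacterial kinase, replacing tail tyrosines with phenylalanine should imitate the unphosphorylated state. Instead it imitates the phosphorylated one, probably because the missing hydroxyl also held subunits together. Trust the design, and you read the regulation backwards.

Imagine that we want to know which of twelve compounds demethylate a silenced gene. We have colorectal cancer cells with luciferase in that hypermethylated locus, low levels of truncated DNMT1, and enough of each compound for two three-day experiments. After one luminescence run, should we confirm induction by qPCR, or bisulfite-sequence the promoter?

We too are trusting an edit that may have removed more than its designer wanted. The truncation is our phenylalanine, methylation is our phosphorylation, and the overlooked contact is probably between DNMT1 and the histone-modifying repressors it recruits. With that support weakened, transcription can rise for other reasons, and qPCR would faithfully confirm compounds that we then misname as demethylators.

Silencing in this hypomorph is fragile despite its methylation. Blocking EZH2, EED or class I HDACs alone can give around tenfold induction or more without removing that methylation, far beyond the response of parental or UHRF1-hypomorphic cells. So choose sequencing. Collect treated and vehicle DNA at 72 hours, include a DNMT1 inhibitor as the positive control, and accept only compounds that reduce promoter methylation.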